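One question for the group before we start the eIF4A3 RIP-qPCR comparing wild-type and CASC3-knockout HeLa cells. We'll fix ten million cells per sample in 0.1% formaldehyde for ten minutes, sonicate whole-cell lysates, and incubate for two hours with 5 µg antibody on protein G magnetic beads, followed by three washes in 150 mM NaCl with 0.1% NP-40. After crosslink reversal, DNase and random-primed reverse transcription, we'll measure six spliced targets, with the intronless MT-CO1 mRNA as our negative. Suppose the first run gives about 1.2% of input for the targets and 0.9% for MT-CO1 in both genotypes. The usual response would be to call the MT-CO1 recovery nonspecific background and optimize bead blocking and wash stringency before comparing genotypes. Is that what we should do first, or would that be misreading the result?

Our targets are only about 1.3 times above the negative, so we need to know whether MT-CO1 really reports background. Could eIF4A3 be bound to it in the cell? This RNA is made and translated inside mitochondria and never meets the spliceosome, which deposits exon junction complexes. We also crosslink while those compartments are intact, so real binding is a poor explanation. Its abundance doesn't disqualify it either, since percent of input already accounts for that.

Sonication does break mitochondria, so free eIF4A3 could meet MT-CO1 during the incubation. But its stable grip on RNA depends on ATP and on being locked by MAGOH and Y14, and that assembly should be inefficient in dilute lysate. We can't exclude some binding after lysis, but it would be uncrosslinked, so harsher washing would still be the appropriate response.

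DNA deserves a thought, because mitochondrial DNA is plentiful and primers for an intronless gene cannot distinguish it from cDNA. Our DNase step makes this unlikely to be the main cause, although incomplete digestion would affect the negative in particular and takes only a few wells to check.

Could the matching genotypes mean that CASC3 doesn't matter? We can't say, because a signal dominated by background would look the same in both. Nor can loss of CASC3 explain poor enrichment in the wild type. Weak capture by the antibody remains possible, but it wouldn't explain why nearly 1% of an unrelated RNA comes down.

That leaves ordinary carryover, which fits a fixed whole-cell lysate given just three mild washes. Stronger washing could cost some real signal with such light fixation, but assembled exon junction complexes are stable, so we should have room to increase salt and detergent.

I'm fairly confident the usual reading is right. We should optimize blocking and wash stringency first in wild-type cells, including a matched IgG pulldown and wells without reverse transcriptase, and compare genotypes once the spliced targets stand reproducibly clear of both MT-CO1 and IgG.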